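Equal fluorescence is easily mistaken for equal uptake. Fly cells begin releasing ingested dextran within minutes, and the actin inhibitor Latrunculin A slows release as well as entry. After a long incubation, treated and untreated cells can look alike despite a large difference in intake.

Similarly, a low bacterial count inside macrophages need not mean efficient killing. Some isolates often leave their host cells alive, only to die in the antibiotic added to the medium. In both assays, the contents of a compartment depend on its outflow as well as its inflow.

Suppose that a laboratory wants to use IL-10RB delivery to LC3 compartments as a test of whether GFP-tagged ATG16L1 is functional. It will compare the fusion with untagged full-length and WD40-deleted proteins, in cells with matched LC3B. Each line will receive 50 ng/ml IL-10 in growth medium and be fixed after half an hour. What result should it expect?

This test also takes contents as a measure of inflow, which is understated wherever outflow is fast. Receptors passing through LC3 compartments are like the departing bacteria, uncounted once they have gone. IL-10 alone yields very little overlap, probably because each stay is brief. All three lines should therefore look nearly blank, and the fusion could be approved merely for resembling the untagged protein.

Lost overlap cannot be recovered from a supernatant, so it must be allowed to accumulate. Pretreat with bafilomycin A1, initially 75–100 nM for one to two hours, and include it with the cytokine. Expect substantial overlap with full-length protein and less with the deletion. This is a particular fact about IL-10RB, since the same drug blocks V-ATPase-driven LC3 lipidation, another WD40-dependent process. Once the controls separate, judge the fusion by where it falls between them.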